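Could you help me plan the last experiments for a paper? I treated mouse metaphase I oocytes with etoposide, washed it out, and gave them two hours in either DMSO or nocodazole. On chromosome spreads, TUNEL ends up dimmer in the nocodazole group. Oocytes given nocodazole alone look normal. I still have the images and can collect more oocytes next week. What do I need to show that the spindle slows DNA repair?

The usual approach equates lost TUNEL signal with repaired breaks, but that requires equally efficient labelling in both groups. Damaged bivalents recovering without microtubules become disorganised, which probably keeps the enzyme from reaching breaks that are still there. Treat your dimmer signal as probable under-detection. Your nocodazole-only control cannot exclude this, because the disorganisation needs damage and spindle loss together.

Start with your existing images and score the fraction of cruciform bivalents in each recovered group. If those fractions differ, distrust the intensity comparison.

Next week, collect undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Spread some for TUNEL and for SMC3 and SMC4 axis staining. Use the rest for alkaline comets, where lysis removes the access problem, and add neutral comets for any claim about double-strand breaks.

For each assay and replicate, calculate the signal remaining as (recovered − undamaged)/(freshly damaged − undamaged). Claim faster repair only if the comets agree. Persistent tails alongside dim, disorganised bivalents mean that TUNEL has missed damage, and your proposed conclusion could be backwards.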